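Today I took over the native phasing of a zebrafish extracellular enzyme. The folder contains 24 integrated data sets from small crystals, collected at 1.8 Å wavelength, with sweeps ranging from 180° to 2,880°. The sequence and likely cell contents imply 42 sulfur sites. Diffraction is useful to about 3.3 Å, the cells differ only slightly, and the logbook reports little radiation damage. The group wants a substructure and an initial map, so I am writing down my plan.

What matters most is how I merge. Bijvoet differences will be around 1%, and errors left by ordinary AIMLESS scaling can hide them regardless of multiplicity. I should neither discard crystals nor request more until I have dealt with that.

1. I will put all 24 unmerged sets on the same indexing and run phenix.scale_and_merge with Friedel mates unmerged, to get local scaling in reciprocal space and weighting that preserves anomalous differences.

2. My smallest-to-largest ratio is about 180/2,880, or 0.06. I will confirm that from observation counts and change minimum_datafile_fraction from 0.30 to 0.05, so short sweeps survive.

3. I expect many sets to show zero or slightly negative anomalous correlation alone. That will not disqualify them, although genuine non-isomorphism will.

4. I will cluster cells in BLEND but avoid its synthesis mode, which uses AIMLESS. Each cluster gets merged in Phenix and compared with the complete set using phenix.anomalous_signal and SHELXC. Only a clearly superior subset replaces it.

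5. I want an overall half-set anomalous correlation of about 0.6 or better, d″/σ around 1.3 or higher near 3.4 Å, multiplicity of a few hundred with mates separate, and overall I/σ comfortably above 100. A correlation near 0.3, or multiplicity and I/σ of several dozen, may not suffice. If I fall short, I will ask for long, low-dose sweeps from good crystals, since quality may matter as much as count.

6. The Phenix intensities go to SHELXC. I will cut where d″/σ drops to 1.3–1.4, even if that is almost the diffraction limit, and run up to 10,000 SHELXD trials.

7. On the CCall against CCweak plot, I need a distinct high group, since one continuous cloud suggests failure. Density modification provides the confirmation.

These targets are rough, and the evidence behind them is slim. I do not know whether XSCALE would do as well, or whether scaling or weighting contributes more, so I will compare alternative merges on these data.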